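Read hastily, a band of free ATP synthase heads on a blue-native gel says that cells failed to assemble the enzyme. However, the blue dye that gives complexes their charge can pull heads off finished molecules. Running the same extract without dye helps expose the artifact.

Ancient DNA can be misread too. Its authenticity is judged from chemical damage that produces uracil. Enzymes added to eliminate uracil-containing by-products can erase that signature from one end of the molecules, although the amount of DNA recovered seems normal.

In both, a reagent does its job and also removes part of the evidence.

**Exercise**

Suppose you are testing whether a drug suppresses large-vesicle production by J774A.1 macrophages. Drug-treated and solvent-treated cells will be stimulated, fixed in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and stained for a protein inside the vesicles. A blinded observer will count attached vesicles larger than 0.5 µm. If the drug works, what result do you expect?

**Solution**

The objects being scored must first withstand a reagent that cannot tell them from its intended target. Under such conditions the most vulnerable features vanish, while tougher ones suggest that all is well.

Triton, like the dye and the enzymes, overreaches. The vesicles are the lost evidence, and the surviving cells are as falsely comforting as the DNA yield. Expect low counts in both groups, which could make an effective drug look useless.

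Those other reagents can be left out, but an internal stain needs permeabilization. Large vesicles detach at just 0.01% SDS plus 0.004% Triton, so use 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature. Wash once, gently, and add no detergent thereafter. Because staining can still remove around half, handle both groups identically, check retention in each by transmitted light, and report both counts as underestimates.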